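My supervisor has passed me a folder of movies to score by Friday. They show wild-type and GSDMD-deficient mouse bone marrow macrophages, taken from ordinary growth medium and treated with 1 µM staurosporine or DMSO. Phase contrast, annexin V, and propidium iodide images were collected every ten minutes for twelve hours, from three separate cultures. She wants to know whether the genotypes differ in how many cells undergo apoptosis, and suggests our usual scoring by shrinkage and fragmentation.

Scoring this genotype by shape makes me stop and check the treatment. When NLRP3 is triggered with nigericin, GSDMD-deficient macrophages can swell and look necrotic even with apoptotic caspases active, probably because the ionophore upsets their water balance. The remedy there is 5 mM ATP, together with the timing of caspase-3/7 signal relative to permeabilization, as positivity alone also occurs in pyroptosis. Other groups' experience is uneven, so anyone doing that experiment should compare the triggers in their own cells.

These wells received staurosporine, a standard inducer of apoptosis. There is no ionophore in them to distort the shapes, and the question does not involve activating NLRP3. I can use our usual scoring.

1. I will have the files coded so that I cannot see genotype or treatment.
2. I will mark all intact, propidium-negative cells in the first frame of each field. They form my denominator.
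3. I will follow each cell and record when it first shows sustained shrinkage or fragmentation, when it binds annexin V, and when propidium enters.
4. I will call it apoptotic if it shrinks or fragments while still excluding propidium, with annexin V binding as support. Later dye entry is secondary necrosis and does not change that call.
5. I will record swelling and dye entry without earlier apoptotic changes as primary lysis. Unclear cells and cells lost from view get their own columns.
6. At each time point, I will calculate percent apoptosis as 100 times the cumulative number of apoptotic cells divided by the starting count. The DMSO wells will give the background.
7. After decoding, I will compare genotypes with each independent culture as one replicate.

The existing movies contain everything I need, so I can start scoring this afternoon.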